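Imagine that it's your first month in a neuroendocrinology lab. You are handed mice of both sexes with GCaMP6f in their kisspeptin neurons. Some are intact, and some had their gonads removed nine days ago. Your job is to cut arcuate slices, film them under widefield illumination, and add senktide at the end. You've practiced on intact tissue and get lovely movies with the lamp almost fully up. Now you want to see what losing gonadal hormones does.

What should you do next? Take a practice slice from each group all the way through senktide, and watch the raw pixel values. In either sex, expect the gonadectomized tissue to start out several times brighter. Suppose your intact cells rest at a fifth of the camera's range. Cells four times brighter would rest at four fifths, and even a modest response would run off the top.

You might object that the promoter is constitutive and the cells are mostly quiet. Yet the brightening can occur with similar amounts of indicator and no additional events. GCaMP also reports calcium between events, and hormones may alter that, although this explanation is unproven.

So, if one setting won't cover everyone, leave gain and exposure alone and turn down the lamp for the bright slices until the baseline histograms line up. Write down the measured power. If you care about resting brightness itself, first photograph every slice at one common, nonsaturating setting. And because this knowledge comes from a single reporter line in one lab, trust the direction more than the size.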